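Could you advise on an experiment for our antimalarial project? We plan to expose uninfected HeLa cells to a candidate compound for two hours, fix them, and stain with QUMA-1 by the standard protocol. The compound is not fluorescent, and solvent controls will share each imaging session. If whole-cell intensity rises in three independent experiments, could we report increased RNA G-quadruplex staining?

Your interpretation rests on one dye identifying one kind of molecule, so I would ask where that ability was established. Moved to an unfamiliar organism, a probe can pick up material that its validation never included, making the intended target seem more plentiful.

That happens with QUMA-1 in fixed *Plasmodium falciparum*. Much of the fluorescence there is nuclear and DNase-sensitive, so it cannot be assigned to RNA without nuclease controls. Your cells, however, are human and contain no parasites. You are working where the dye's RNA selectivity is established.

Go ahead with the usual analysis. Keep exposure settings constant, subtract background, and compare treated with control cells, taking each experiment as one replicate. A consistent rise can be reported as increased RNA G-quadruplex staining in fixed HeLa cells.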